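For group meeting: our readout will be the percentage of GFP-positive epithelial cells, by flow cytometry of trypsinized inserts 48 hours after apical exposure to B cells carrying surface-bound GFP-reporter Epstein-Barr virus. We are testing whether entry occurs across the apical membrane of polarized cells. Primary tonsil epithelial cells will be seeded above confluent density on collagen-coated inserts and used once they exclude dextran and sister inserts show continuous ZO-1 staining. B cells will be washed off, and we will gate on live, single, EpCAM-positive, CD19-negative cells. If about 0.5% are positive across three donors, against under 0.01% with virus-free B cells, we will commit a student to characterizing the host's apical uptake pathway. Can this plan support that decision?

The decision requires that the GFP-positive cells be infected epithelial cells and that the virus reached them through a polarized apical membrane.

Infected B cells could survive washing and contribute GFP, but the singlet, EpCAM and CD19 gates should remove both free cells and conjugates. Autofluorescence is covered by the virus-free control. Counting is also adequate, since 0.5% of 50,000 cells is 250 events against fewer than five in the background.

The route is harder to establish. Dextran exclusion shows that the sheet is tight on average, and ZO-1 staining describes sampled fields on other inserts. Neither shows that the one cell in 200 that becomes infected was polarized and sealed. Seeding above confluence can leave cells sitting on top of the junctional layer, and tonsil epithelium naturally tends to stratify. Such cells could offer normally basolateral proteins to B cells without any dextran leak. Insert edges, extrusion sites and small gaps could provide similar access.

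These exceptions could plausibly make up 0.5% of a culture and so account for the entire signal. They would also recur across donors and remain dark with virus-free B cells. Their position would help distinguish them from true apical infection, but trypsinization destroys that information.

As written, then, the plan could meet its threshold with no apical entry at all, and it cannot support the commitment. I recommend fixing some exposed inserts from each donor at 48 hours and locating the GFP-positive cells across the whole membrane by confocal imaging, with ZO-1, CD19 and nuclear stains. Positives concentrated at edges, gaps or piled cells would suggest access to nonapical surfaces. Assign the student only if they lie predominantly within intact, single-layered epithelium, enclosed by continuous junctions.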